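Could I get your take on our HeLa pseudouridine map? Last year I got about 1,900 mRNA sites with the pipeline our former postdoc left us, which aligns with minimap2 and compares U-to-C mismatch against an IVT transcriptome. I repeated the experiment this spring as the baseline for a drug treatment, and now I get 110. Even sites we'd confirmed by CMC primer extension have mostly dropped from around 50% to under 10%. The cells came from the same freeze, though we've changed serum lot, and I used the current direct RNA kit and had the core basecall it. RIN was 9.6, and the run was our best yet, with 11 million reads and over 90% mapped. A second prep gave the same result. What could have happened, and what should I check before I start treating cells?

My best bet is that your pseudouridine is still there and the readout changed. Last year's run probably used RNA002, whereas the current kit is RNA004, whose newer basecallers often read pseudouridine correctly as U. Your pipeline depends on a basecalling error that can nearly vanish even at fully modified sites. How much remains varies with sequence and basecaller, so confirm this in your own data. A serum change is very unlikely to erase this much.

Ask the core for the kit, model versions and raw files for both years. Then rebasecall this spring's POD5 files with Dorado's sup model and matching pseU model, align with the MM and ML tags preserved, and run modkit pileup. Start with your CMC-confirmed sites and any residual rRNA. Strong calls there despite low mismatch would settle it.

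If those calls are weak too, check the tags and reference coordinates, then repeat CMC primer extension on three or four sites in the new RNA, alongside last year's if you have it. Only if that shows a real loss would I compare serum lots and test for mycoplasma.

Before treating, sequence an IVT control on RNA004, because an RNA002 control can't model the new background. Use this spring's data to rebuild the baseline, expecting a somewhat different site list. Score each site as Dorado's modified fraction minus the IVT false-positive rate for the same 9-mer, without requiring mismatches or counting C calls as modified. Reserve high confidence for sites with independent support, such as your CMC results. Then run at least three replicates each of drug and vehicle, keeping the kit, model version and serum lot fixed, and archive the POD5 files.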